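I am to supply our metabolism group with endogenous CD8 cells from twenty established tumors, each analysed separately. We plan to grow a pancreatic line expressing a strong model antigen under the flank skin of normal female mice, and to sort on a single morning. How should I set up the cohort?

The cells I want to collect can destroy the tissue I want to collect them from. Any conspicuous graft risks rejection before it gains a foothold, so I could be well short of twenty, even with a larger inoculum. Yet briefly removing the attackers needn't cost me the harvest, probably because an established graft keeps stimulating their replacements.

I'll give 200 µg of depleting anti-CD8 intraperitoneally, once, at inoculation, which can yield tumors in every mouse. I'll check blood within a few days and then weekly. By about three weeks, CD8 cells should be back, plentiful in the tumors and bearing exhaustion markers.

If the group adds immunotherapy, I'll include undepleted treated mice and stain both groups for CD103. Blocking the implantation response can prevent cures by radiation plus anti-CTLA4, though starting that combination three weeks after depletion is untested.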